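You would think that boiling in detergent ends a protein reaction. But SpyCatcher and SpyTag, two partners that bond permanently, can apparently keep joining in stored gel samples, possibly because SpyCatcher refolds. Coupling then looks better than it was.

Plant biologists err the other way. They apply a chitin fragment to roots, whose enzymes chop it up within minutes. The cells receive less than intended and seem insensitive. In both fields, a mixture changes while we treat it as fixed.

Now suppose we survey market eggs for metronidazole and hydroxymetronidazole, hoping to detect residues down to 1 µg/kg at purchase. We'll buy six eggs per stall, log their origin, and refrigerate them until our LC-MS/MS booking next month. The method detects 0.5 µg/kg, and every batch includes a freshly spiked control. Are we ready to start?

Our refrigerator, like the boiling, is trusted to stop the clock. Our residues, like the chitin, dwindle, so contaminated stalls could pass. The control, having never waited, would look perfect. However, nobody knows why egg residues fall, so we can't borrow the botanist's remedy of an enzyme inhibitor.

Refrigerated blended egg loses about 60% of its metronidazole and 75% of the metabolite in a month, and although rates in the shell may differ, we should plan for similar losses. One microgram per kilogram becomes roughly 0.4 or 0.25, both below our detection limit. So change the plan: homogenise on the day of purchase, freeze single-use portions at −20 °C, and measure within the month for which that is known to preserve both.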